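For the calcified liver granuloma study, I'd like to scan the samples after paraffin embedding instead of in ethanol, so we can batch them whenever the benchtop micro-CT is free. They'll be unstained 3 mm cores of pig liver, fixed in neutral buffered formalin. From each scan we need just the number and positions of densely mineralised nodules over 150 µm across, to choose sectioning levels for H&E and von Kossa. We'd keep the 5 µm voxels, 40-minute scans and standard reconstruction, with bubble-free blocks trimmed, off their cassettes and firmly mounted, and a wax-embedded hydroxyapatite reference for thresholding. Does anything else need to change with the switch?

Moving from ethanol to paraffin changes the background against which the nodules are seen, but both media attenuate X-rays weakly compared with dense calcium phosphate. Unstained liver may be hard to distinguish from wax, which would matter if granuloma outlines were required. Only the number and positions of densely mineralised nodules are needed, and a 150 µm nodule spans 30 voxels, leaving ample margin for both contrast and resolution.

A technically good scan could still be useless if processing had removed mineral beforehand. Neutral buffered formalin avoids the acidity that would cause appreciable decalcification, and routine alcohols, clearing agent and wax do not meaningfully dissolve dense deposits. The cores would also undergo that processing before histology under either schedule.

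The more plausible route to wasted work is a correct map that leads to the wrong sectioning levels. Liver shrinks and distorts during processing, and a core can settle at an unexpected angle in the mould. Scanning after embedding actually reduces this risk, since those changes have already happened and the scan records the geometry that will be cut. The wax surface is visible against air, so depths can be related to the block face, and the targets are thick enough to appear in dozens of ordinary sections. Dense nodules may chip under the blade, but they would do so whenever the scan was taken.

The remaining concerns belong to the wax itself. Bubbles, excess material and cassette plastic are already dealt with. Softening is unlikely in a normally operating benchtop scanner, which stays well below the melting point of paraffin, and firm mounting addresses movement over 40 minutes. A threshold carried over from ethanol might be slightly off, but the hydroxyapatite reference is embedded in the same medium as the samples. Finally, paraffin blocks are stable at room temperature, so unequal waits for the scanner should not affect the counts.

Nothing else needs to change. Embed the cores and scan them in batches with the settings described.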